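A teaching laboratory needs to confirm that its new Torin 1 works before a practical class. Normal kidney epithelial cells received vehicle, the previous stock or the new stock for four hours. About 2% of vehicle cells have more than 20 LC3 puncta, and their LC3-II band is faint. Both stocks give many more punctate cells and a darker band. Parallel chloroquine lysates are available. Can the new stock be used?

The expected reading follows from how the signal arises. Let L be the amount of LC3-II, F its formation rate and k its clearance rate constant. Then dL/dt = F − kL, and L settles near F/k. An inhibitor that multiplies formation by a and clearance by b therefore changes the level by a factor of a/b.

That ratio can drop below one in cells with high basal autophagy, where a large standing pool of autophagosomes can be cleared faster after treatment. Here only about 2% of vehicle cells are punctate and the band is faint, so there is no such pool to drain. The previous stock also raises the signal at this dose and time, showing that a exceeds b. The usual criterion of a rise above vehicle is right.

1. Confirm that the wells shared the same medium and subconfluent density and that the cells remained healthy, since starvation or stress can move LC3 independently of the drug.
2. Score at least 200 cells per condition, and calculate the percentage with more than 20 puncta.
3. Divide each LC3-II band by its actin band, and then divide the treated value by the vehicle value. This estimates a/b if the level has settled, and should exceed one.
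4. Check that the new stock's increases lie within the range the previous stock gives across at least three independent runs.
5. Use the chloroquine lysates for the ordinary flux check. Blocking lysosomes brings k close to zero, so more LC3-II with drug plus chloroquine than with chloroquine alone indicates increased formation.
6. Confirm loss of phospho-S6 relative to total S6 in samples without chloroquine.

If these routine checks agree, accept the increase as evidence of activity and use the stock in class. The result supports activity at this dose. Comparing the potency of the stocks would take a dilution series with a phosphorylation readout.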